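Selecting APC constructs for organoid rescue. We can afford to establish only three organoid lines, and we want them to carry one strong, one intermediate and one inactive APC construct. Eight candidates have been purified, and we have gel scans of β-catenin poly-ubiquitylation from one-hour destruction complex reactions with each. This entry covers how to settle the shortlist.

A shortlist drawn from those scans could label a partly active construct inactive, because uninhibited AXIN1-kinase complex drives substantial ubiquitylation without APC.

1. Unless wild type already far exceeds no APC, rerun everything with about 5 µM CHIR-99021 and 5 mM ATP for 30 minutes. Partly inhibiting GSK3 preferentially lowers background, widening stimulation to roughly sixfold.
2. Verify the dose by titrating with and without APC, since the optimum is thinly established.
3. Select from replicated poly-ubiquitylated fractions, scaling no APC to zero and wild type to one, so intermediates stand out. Biochemical activity does not guarantee rescue.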